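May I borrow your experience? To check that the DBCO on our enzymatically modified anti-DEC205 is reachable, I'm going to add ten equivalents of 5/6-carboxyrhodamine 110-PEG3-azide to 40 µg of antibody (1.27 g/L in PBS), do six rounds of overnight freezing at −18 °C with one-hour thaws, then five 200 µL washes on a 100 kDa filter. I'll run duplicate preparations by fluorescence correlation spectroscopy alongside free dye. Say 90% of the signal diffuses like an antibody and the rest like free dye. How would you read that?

What FCS responds to is how long fluorescent objects take to cross the focus, so a slow component tells me that dye travels with something antibody-sized. It doesn't identify the bond, which makes me ask whether the dye could simply be stuck on.

You have about 0.27 nmol of antibody and 2.7 nmol of dye. If each wash dilutes the retentate roughly five- to tenfold, five washes cut free dye by several thousandfold or more. The sample is then diluted to nanomolar levels for measurement. To remain 90% bound there, adsorbed dye would need roughly nanomolar affinity or very slow release. Carboxyrhodamine 110 with a short PEG is small and fairly hydrophilic, and I wouldn't expect it to bind an IgG anywhere near that tightly. With no reachable DBCO, I would expect a very dim sample whose remaining signal diffused mostly like free dye.

Could the freezing create a slow species instead? It concentrates the reactants, which helps the click, but it also acidifies phosphate buffer and can aggregate some antibody. Aggregates holding enough dye to dominate would give bright bursts and long, irregular correlation tails. A clean component at roughly 40 µm²/s, about ten times slower than free dye, argues against that.

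I would read your result as successful clicking, showing that the antibody carries reachable DBCO, with a little free dye left over from washing. The 90% is not the fraction of antibodies labelled or of DBCO groups reacted, because unlabelled antibody is invisible and FCS weights species by brightness squared, favouring doubly labelled molecules. If you need that yield, measure the dye-to-protein ratio by absorbance or use intact mass. Unmodified antibody taken through the same steps would document the background, but I expect it to confirm this reading.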